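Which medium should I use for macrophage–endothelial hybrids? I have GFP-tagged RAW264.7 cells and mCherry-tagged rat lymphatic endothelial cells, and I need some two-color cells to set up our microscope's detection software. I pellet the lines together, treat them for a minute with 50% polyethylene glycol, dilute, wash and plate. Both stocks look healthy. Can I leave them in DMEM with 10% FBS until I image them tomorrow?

A hasty answer would tell you to drop the serum, which could cost you viable hybrids for no good reason. Your medium is fine.

Serum is a problem when macrophages and lymphatic endothelial cells have to fuse by themselves over several days. Well-fed co-cultures make very few hybrids, so that assay uses overnight attachment in serum followed by serum-free DMEM with 1% BSA. Your cells, however, are treated with polyethylene glycol. It forces adjacent membranes to merge, and that process is under way before they reach the plate. What they need afterward is recovery.

Do the polyethylene glycol step on washed cells as usual, dilute slowly, spin gently and plate in warm DMEM with 10% FBS. Plate an untreated mixture and each line alone as well, so you can set thresholds and check bleed-through. Tomorrow, choose cells with both colors throughout the cytoplasm and at least two intact nuclei as your positive examples. Leave out green cells with isolated red spots, since those have probably eaten endothelial debris.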